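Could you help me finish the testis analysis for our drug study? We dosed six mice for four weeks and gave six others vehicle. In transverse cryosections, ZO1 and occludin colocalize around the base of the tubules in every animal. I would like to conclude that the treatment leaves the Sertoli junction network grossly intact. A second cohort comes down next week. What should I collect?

Collect fresh seminiferous tubules for whole mounts, because even "grossly intact" goes beyond your sections. Cut edge-on, a fragmented network can still show basal ZO1 and occludin overlap.

Tease apart tubules from both groups, fix them and stain for ZO1 in parallel. Acquire confocal stacks from the tubule surface through the junctional layer, and make maximum-intensity projections without the opposite wall. In several regions per mouse, check whether the lines enclose cells or break into pieces. Vehicle tubules must show a connected mesh. Until then, write only that both proteins remain near the basement membrane.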